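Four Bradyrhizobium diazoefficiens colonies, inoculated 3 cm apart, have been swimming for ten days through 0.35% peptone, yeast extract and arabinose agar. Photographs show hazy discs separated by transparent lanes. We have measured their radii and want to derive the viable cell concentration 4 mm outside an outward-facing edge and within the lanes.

Writing n(x) = n₀exp(−x/L), with edge density n₀ borrowed from broth turbidity and a short decay length L, suggests about 10⁵ CFU/ml. However, thin agar can conceal cells, raising n₀, and swimmers apparently outrun growth, lengthening the tail. Their relative contributions are unknown, so derive density from counts.

Disperse 100 µl of agar in 900 µl of diluent and dilute serially. A drop of volume v at total dilution d yields C = nvd colonies, so n = C/(vd). Plan for roughly 10⁷ CFU/ml at 4 mm, a hundredfold above the extrapolation, and 10⁸ in the lanes. At 10⁷, a 0.02 ml drop diluted to 10⁻⁴ gives about 20 colonies.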